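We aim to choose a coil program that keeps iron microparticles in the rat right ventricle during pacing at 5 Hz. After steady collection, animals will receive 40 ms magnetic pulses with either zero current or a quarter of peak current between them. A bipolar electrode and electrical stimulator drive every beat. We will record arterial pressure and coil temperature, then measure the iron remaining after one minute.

Current between pulses causes trouble when loose particles must themselves trigger the heartbeat. They apparently need to loosen and strike the wall again, which requires the field to be off for most of the cycle. Here the electrode triggers the beats, so pinning the particles does not remove the stimulus. We will carry out an ordinary comparison of retention.

Animals will be randomized between programs, with dose, collection time, peak current and coil position held constant. Hearts will be frozen with a magnet in place and cryosectioned without washing. An assessor blinded to the program will measure iron-covered area at matched ventricular levels, yielding one value per animal.

We will report the difference in group means with its 95% confidence interval. Arterial pressure will confirm that both groups followed the stimulator at 5 Hz, because differing heart rates could affect washout. We will adopt the program that retains more iron at an acceptable coil temperature. If that is the one with current between pulses, we will use it as it stands.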